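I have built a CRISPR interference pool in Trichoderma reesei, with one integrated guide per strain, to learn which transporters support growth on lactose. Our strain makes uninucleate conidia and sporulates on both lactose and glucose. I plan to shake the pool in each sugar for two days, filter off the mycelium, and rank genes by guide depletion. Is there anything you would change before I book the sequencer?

That ranking could mistake unlucky germlings for defective strains. Hyphae do not separate and remix, which may explain why liquid replicates can barely agree. Spread conidia on lactose agar and matched glucose agar instead, saving a starting sample. Harvest and mix each replicate's new conidia, then count guides. Score log2(final share / reference share), requiring depletion against both the starting sample and glucose to exclude general sporulation defects. Evidence for this design is narrow and your guide library is an extrapolation, so pilot it and check replicate correlations first.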